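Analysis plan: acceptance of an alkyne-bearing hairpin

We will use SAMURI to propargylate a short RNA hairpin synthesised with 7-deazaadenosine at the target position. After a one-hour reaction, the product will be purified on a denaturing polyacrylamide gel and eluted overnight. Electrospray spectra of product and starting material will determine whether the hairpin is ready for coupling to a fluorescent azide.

The acceptance criterion will be the usual gain of 38 Da. A different criterion is needed when ordinary adenosine in a short RNA is propargylated at N3, because that product reads +28 Da after gel purification while remaining clickable. Our target is 7-deazaadenosine, whose propargylated form keeps +38 Da through purification, so no adjustment applies.

We will calculate the starting mass with the deaza substitution included and confirm it on the untreated hairpin. We will then measure the purified product with the same instrument settings, deconvolute both spectra and subtract the starting mass. Signal at the starting mass will be assigned to unreacted RNA, and signal 38 Da higher to singly propargylated RNA. An additional spectrum before the gel is unnecessary for this decision.

Dye attachment will later be judged against unclicked product, so that any mobility change from propargylation is not mistaken for coupling. Preparations whose main species lies at +38 Da will proceed to the fluorescent azide reaction.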